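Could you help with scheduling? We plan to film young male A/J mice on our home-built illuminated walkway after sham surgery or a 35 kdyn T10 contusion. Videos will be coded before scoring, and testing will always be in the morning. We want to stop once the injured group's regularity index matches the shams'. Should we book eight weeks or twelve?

Observer bias is the usual worry with a home-built rig, but coding the videos covers that. I'd look harder at a stopping rule that treats one stock's untested performance as healthy. When the reference has its own handicap, anything compared with it looks better than it is. Fly mutants can seem long-lived merely because their controls die early, probably from unnoticed Nora virus.

Your shams may flatter the injured mice in that way. On CatWalk, uninjured A/J mice have abnormal print positions and regularity around 50%, which probably masks mild contusion. I suspect that your walkway will agree, so you could stop at the first session and declare recovery while a deficit remains.

Settle the readout before the booking. In A/J, the lasting CatWalk deficit lies mainly in girdle support, meaning stance on just both forepaws or just both hindpaws, and secondarily in four-paw support. Calculate each as 100 × time on that combination / total time analyzed. Pilot sham and injured mice to eight weeks with Basso open-field scoring alongside. If girdle support separates them on your rig after speed adjustment, make it primary at a fixed eight-week endpoint.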